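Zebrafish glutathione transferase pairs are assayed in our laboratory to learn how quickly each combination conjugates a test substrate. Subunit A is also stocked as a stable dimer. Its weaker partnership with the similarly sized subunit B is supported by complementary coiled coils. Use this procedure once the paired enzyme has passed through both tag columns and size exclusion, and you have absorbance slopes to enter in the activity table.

1. Quantify both subunits in the assayed pool by calibrated mass spectrometry. A strong AA dimer can persist despite selection for both tags, and neither a single peak nor two gel bands excludes it.
2. Convert the A:B molar ratio, R, to the heterodimer fraction with f = 2/(R + 1). This requires that only AA and AB are present. Check early and late fractions too, because drift suggests overlapping species.
3. Assay the AA stock at the same pH, temperature and substrate concentrations. Its speed determines whether the uncorrected result is too high or too low.
4. Calculate k_AB = [k_obs − (1 − f) × k_AA]/f from blank-corrected rates per dimer. Propagate the uncertainty in f, because errors grow as AB becomes scarce.
5. Test the answer with a mutation that disrupts AA but spares AB, if you can establish one, and measure composition again. This matters because the formula assumes independent activities.
6. Label the corrected entry as tethered AB. If R is unavailable, enter only the preparation's activity and state that AA's contribution is unknown.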